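Dead cells in the channel, and no rise of the injury marker KIM-1 in the outflow: I've been reading that kidney chips can show both at once. The marker has to be made and then shed, and some toxic compounds possibly hinder shedding. What I take away is that a signal with requirements of its own can stay flat during real activity.

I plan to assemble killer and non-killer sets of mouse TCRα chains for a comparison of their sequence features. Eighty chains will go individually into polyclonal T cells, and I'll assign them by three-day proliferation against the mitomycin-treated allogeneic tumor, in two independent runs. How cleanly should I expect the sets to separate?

Proliferation is my KIM-1, and killing is the event that it may fail to report. I expect killers in my non-killer set, perhaps half of all the killers, though that figure is thinly supported. Weak costimulation might be why. Their presence would blur any real sequence difference.

I'll add a parallel screen against splenocytes of the tumor's MHC haplotype, at 300,000 treated cells per 100,000 responders, with responder-strain controls. Passing either screen will make a chain a candidate. Only a 24-hour killing assay at 2:1 will earn it the killer label, and I'll test double negatives before using them as non-killers.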